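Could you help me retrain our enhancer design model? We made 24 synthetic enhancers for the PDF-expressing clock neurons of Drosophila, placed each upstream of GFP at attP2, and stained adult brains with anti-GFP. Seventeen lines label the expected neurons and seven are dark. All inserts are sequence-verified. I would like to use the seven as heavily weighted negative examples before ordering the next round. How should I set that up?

Your seven negative labels come from brains in which GFP was the only way to see the neurons. A line whose clock neurons have disappeared or changed identity would look equally dark, despite a correct insert at attP2 and bright sister lines. Training on it could teach the model to avoid functional sequences, so settle the labels first.

Co-stain about ten age-matched brains per dark line for GFP and PDF, alongside a positive line collected at the same time of day. Image the entire ventral lateral cluster, comparing cell number and PDF intensity with that control.

Use a design as a negative only when PDF looks normal and those cells lack GFP. If both signals are missing, label it inconclusive and withhold it from training. Repeat that stain, then try a second clock neuron marker and an independent transformant. Missing PDF alone proves neither cell death nor harm from the enhancer.

Tune the weights using confirmed labels, but keep all 24 designs in the denominator of your reported success rate.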